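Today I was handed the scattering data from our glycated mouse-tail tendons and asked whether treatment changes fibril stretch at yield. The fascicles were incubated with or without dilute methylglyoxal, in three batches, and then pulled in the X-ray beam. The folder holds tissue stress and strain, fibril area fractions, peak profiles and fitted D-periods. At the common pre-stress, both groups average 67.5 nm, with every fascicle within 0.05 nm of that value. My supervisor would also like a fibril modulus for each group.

Most people would start by calculating strain as (D − D₀)/D₀, with each fascicle's own pre-stress period as D₀. Is there anything here to stop me?

That comparison misleads when treatment has moved the starting period. Strong methylglyoxal exposure can take off 1–2 nm, and native fibrils gain only a couple of nanometres before yield, so a fibril that merely began short can appear to reach further. But my groups both begin at 67.5 nm. Even the widest possible gap between two fascicles, 0.1 nm, is tiny beside the expected extension. Strain and absolute period will tell the same story, so I will use ordinary strain.

First, I will locate yield on each tissue curve with a 0.2% strain offset, applying the same rule throughout.

Next, I will inspect the peak profile in the matching frame. Peaks broaden after yield, and glycated ones may divide into loaded and relaxing populations. Any that have divided will get two Gaussians, because a single period would describe them badly.

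Then I will calculate each fascicle's fibril strain at yield as 100 × (D_yield − D₀)/D₀.

For the modulus, I will divide tissue stress by the fibril area fraction, assuming that the matrix carries negligible load. I will smooth this fibril stress against fibril strain, expressed as a fraction, and take the maximum slope in MPa.

Finally, I will compare yield strain and modulus between groups with batch as a factor, since stresses can vary considerably from one preparation to another. Each treatment difference will get a confidence interval.

The report will mention the matching starting periods in one sentence and present the usual stress–strain curves. If the treated fibrils show more strain at yield, I can read that at face value as more extension from the same starting point.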